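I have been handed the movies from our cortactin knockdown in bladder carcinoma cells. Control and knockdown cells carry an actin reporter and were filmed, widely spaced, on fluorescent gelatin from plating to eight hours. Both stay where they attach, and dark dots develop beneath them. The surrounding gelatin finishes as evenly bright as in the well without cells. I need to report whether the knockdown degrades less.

I will mask each cell by its actin and count the dots underneath, blind, in the final frame. I would need a separate count per cell-free area, plus a migration check, if released protease or passing cells were marking the surrounding gelatin. Here that gelatin matches the empty well in both groups, so the ordinary measurement misses nothing detectable.

My readouts will be 100 × cells with dots ÷ all cells, and dots ÷ degrading cells. I will use identical scoring settings and compare knockdown with control across at least three independent experiments.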